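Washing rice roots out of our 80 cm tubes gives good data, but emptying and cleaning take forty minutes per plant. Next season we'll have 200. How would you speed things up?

I'd line the tubes with polythene sleeves, use a medium that washes off easily, and soak several plants while washing others. You currently face about 133 hours of work. Halving that seems a reasonable target, but time it on ten spare plants first.

Use layflat tubing about 150 to 200 microns thick, fitted closely to the pipe, sealed at the base and punctured if the tubes normally drain. Leave enough at the top to grip. At harvest, lay the tube down, slide the column onto a length of guttering and slit the sleeve. Slightly moist columns hold together best.

Sleeve every tube, including borders and any used only for shoots, because bare PVC can leave soybean stunted and shallow-rooted in wick-watered sand and calcined clay. Rice may not respond that way, but if you plan to pool results with earlier unlined runs, compare shoot mass and rooting depth in several lined and unlined tubes.

The medium probably offers the biggest saving, because picking out organic debris is so slow. Avoid peat, compost and vermiculite, and try about three parts washed sand to one part soil sieved to 2 mm. Check that your rice grows comparably, since sand changes water retention and nutrition, including iron supply. If you need paddy soil, keep it, but sieve it before filling.

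Set up three or four troughs and soak each column for 30 to 60 minutes. Rinse with a gentle shower head over 2 mm mesh, with a 0.5 mm sieve beneath for broken roots and a sediment trap before the drain. One person can unload and label while two wash. Agree on a standard of cleanliness, since the last few grains take disproportionately long.

If you need only distribution by depth, cut columns into 20 cm sections before washing. For length, scan a representative subsample from each depth and scale by dry weight, validating against about 15 complete root systems. For mass alone, wash roughly and correct for sand by ashing at 550 °C. A hydropneumatic elutriator is worth borrowing for sectioned samples in heavier soil.

Stagger sowing by block so that you harvest about 25 plants daily at the same age. Washed roots keep for scanning in 50% ethanol at 4 °C, although storage reduces dry weight somewhat.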